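When does an apparent preference belong to the method?

In simulations, an acidic binding site can seem to favour magnesium over calcium simply because both ions' charges were reduced by the same conventional factor. That reduction is too severe for calcium, probably because it retains more charge when bound.

In eggplant breeding, some lines seem unable to produce embryos from cultured anthers, giving only disorganised tissue on the standard medium. Yet they produce embryos on another recipe, and nobody knows which of the altered ingredients is responsible.

Both defaults shortchange the candidate that needed something different.

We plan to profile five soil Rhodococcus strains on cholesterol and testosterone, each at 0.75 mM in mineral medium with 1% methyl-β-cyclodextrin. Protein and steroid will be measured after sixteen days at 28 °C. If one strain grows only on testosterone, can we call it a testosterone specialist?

Ten different combinations share one formulation, so a poor match could pass for inability. Like the charge factor or the anther medium, cyclodextrin may serve only some, making this strain's diet look too narrow.

Some cholesterol degraders require tyloxapol instead. The reason is unknown, and neither solubility nor growth on testosterone reveals what a strain needs for cholesterol. Before calling it a specialist:

1. Confirm that it tolerates 0.05–0.5% tyloxapol on a known substrate.
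2. Retest cholesterol with tyloxapol and with no carrier, each with steroid-free and uninoculated controls.
3. Credit reproducible net growth with removal under any delivery.
4. If all three fail, record "not detected" and list the conditions.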